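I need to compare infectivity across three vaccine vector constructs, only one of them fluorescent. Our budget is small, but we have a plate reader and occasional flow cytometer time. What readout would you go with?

I'd use flow cytometry with one antibody against a shared vector protein, so all three are measured alike.

1. Infect the same cells with threefold dilutions, and harvest before secondary spread, often at 16 to 24 hours.

2. Fix, permeabilize and stain in a color clear of the reporter, including uninfected controls. Fixed samples can wait a few days for cytometer time.

3. Use wells with 2 to 20% positive cells, calculating titer as fraction positive times cells at infection, divided by mL of stock added.

4. Repeat on three days, normalizing to genome copies for infectivity per particle.

If flow time is scarce, use the same antibody in an in-cell ELISA, though signal also reflects expression level. If all three kill cells similarly, TCID50 with crystal violet is cheapest. Check each construct, since one causing fainter damage than the fluorescent one can read falsely low. For LaSota Newcastle disease vectors, try Vero cells in serum-free VP-SFM with trypsin first.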